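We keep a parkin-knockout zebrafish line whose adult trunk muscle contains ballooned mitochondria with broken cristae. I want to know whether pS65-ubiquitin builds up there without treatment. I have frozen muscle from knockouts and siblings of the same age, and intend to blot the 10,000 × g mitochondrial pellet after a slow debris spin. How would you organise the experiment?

Start with detergent lysate of unfractionated muscle. In parkin-null flies, crude mitochondrial pellets miss much of this mark, probably because the enlarged, damaged organelles carrying it separate differently from healthy ones. That is not established for fish, but your ballooned mitochondria make it worth testing.

1. Bead-beat muscle directly in cold RIPA containing protease and phosphatase inhibitors. Give it 10 minutes on ice before clearing at 21,000 × g.
2. Blot 30 µg per fish and express pS65-ubiquitin relative to a total-protein stain.
3. Treat a duplicate with the deubiquitinase USP2, which should remove genuine conjugate signal.
4. If you still want pellets, fractionate fresh muscle from both genotypes. Run the total lysate next to every pellet and supernatant, including the debris.

Adopt the pellet only if it retains any genotype difference found in the total. Good ATP5A recovery is insufficient evidence, because damaged mitochondria can lack that marker. If both lysates are blank, the mark may simply be below the blot's detection limit.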